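Read hastily, a dim tube of amyloid-beta and amphipol polymer says that the polymer has stopped fibrils from forming. The dye that reports fibrils barely glows. Under the electron microscope, however, they are abundant. Possibly the polymer coats the grooves where the dye would sit.

A faint antibody stain can be just as deceptive about HIV's envelope protein. A sugar chain shields the antibody's landing place, and plenty of protein passes for very little. Both assays report accessible sites, and repeating either would only reproduce the mistake.

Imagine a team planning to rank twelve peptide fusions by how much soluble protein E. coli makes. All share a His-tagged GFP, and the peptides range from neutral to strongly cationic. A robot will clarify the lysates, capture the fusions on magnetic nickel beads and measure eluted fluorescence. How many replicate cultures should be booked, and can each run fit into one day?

The samples differ in a property that could alter access to the very site used to collect them. That produces a bias, which averaging cannot remove. The beads are this assay's dye or antibody, and the tag is what they must reach. On nickel columns, soluble cationic fusions often bind poorly, perhaps because clumping or host proteins cover the tag. Beads may behave similarly, pushing the most cationic candidates unfairly down the list.

Settle capture before choosing a replicate number. Split lysates of a neutral and a strongly cationic fusion, and process one portion of each as planned. Give the others 0.2% sarkosyl, a mild detergent, before clarification, mix for 15–18 hours at room temperature, and include 0.2% in the elution buffer. If the column benefit carries over, blots should show less fusion left unbound. In that case, book two days per run, treat all twelve alike, verify brightness after dialysis, and set replication from the scatter among treated cultures.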